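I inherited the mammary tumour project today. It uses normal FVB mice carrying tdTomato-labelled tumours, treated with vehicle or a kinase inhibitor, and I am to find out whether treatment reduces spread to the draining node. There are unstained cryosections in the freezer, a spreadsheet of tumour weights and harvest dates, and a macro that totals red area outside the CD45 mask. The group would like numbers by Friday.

First I must stain for CD21/35 and IgD to find the follicular dendritic networks inside the follicles. These mice have intact immunity, so those networks can be loaded with tdTomato without any metastasis. Being CD45-negative, they would go straight into the macro's total and could hide a real drug effect.

I'll mask the web-like signal following CD21/35, ignore macrophage granules, and score intact, nucleated, reporter-filled cells blind. Then I'll use the spreadsheet to compare nodes from primaries of similar weight. If the weights barely overlap, I need a size-matched cohort.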